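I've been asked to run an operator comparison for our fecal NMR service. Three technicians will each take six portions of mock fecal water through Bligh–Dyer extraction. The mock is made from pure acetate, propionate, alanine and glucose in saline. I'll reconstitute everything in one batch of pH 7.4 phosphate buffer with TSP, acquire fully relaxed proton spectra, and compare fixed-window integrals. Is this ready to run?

Peaks wandering out of their windows with pH would be the obvious concern, but the common buffer takes care of that. What makes me pause is summing everything in a stretch of spectrum and giving it one compound's name. With real feces, Bligh–Dyer extracts can keep a broad, uneven signal at 1–5 ppm, probably macromolecular, which swells integrals while the lines stay sharp. For those I'd want ultrafiltration, or a baseline subtraction matched to filtrates.

But something in the tube has to produce that signal. Reading the recipe again, I find four pure small molecules, salts and the reference. No feces go in, and there is no protein, polysaccharide or lipid to carry through. The area in my windows will belong to the compounds we weighed out. I'll book the instrument and integrate as planned.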